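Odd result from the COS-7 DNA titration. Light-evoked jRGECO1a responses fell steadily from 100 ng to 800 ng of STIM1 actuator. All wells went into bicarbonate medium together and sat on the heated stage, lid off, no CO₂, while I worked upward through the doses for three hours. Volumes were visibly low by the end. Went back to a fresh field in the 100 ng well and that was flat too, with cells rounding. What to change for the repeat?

Your cells most likely deteriorated on the stage. Bicarbonate medium turns alkaline without CO₂, and three hours of evaporation would also make it hypertonic. Because you worked upward, dose was confounded with time. The flat, rounding cells in a fresh 100 ng field point to the conditions, so this run can't tell you which dose is best.

For the repeat, image in HEPES-buffered saline, such as HBSS with 20 mM HEPES at pH 7.4, glucose and about 2 mM calcium. Use separate dishes and leave them in the incubator, protected from light, until needed. Give each the same ten minutes to equilibrate in warm buffer, keep the lid on, and finish within about 30 minutes. If you must use one plate, use a humidified chamber with 5% CO₂ and your usual medium. Check the liquid temperature too, since stage settings can mislead.

Randomise the dose order, with two or three dishes per dose and a different order each day. Run a 100 ng dish at the beginning and end. If those agree, you can trust the comparison between them. Keep jRGECO1a DNA constant and make up total DNA with empty vector, so every dish gets the same DNA and reagent load.

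Find cells using only the red channel to avoid preactivating STIM1, and keep the blue dose identical. Include a sensor-only dish, because blue light can itself increase jRGECO1a fluorescence. Finish each recording with 2 to 5 µM ionomycin to confirm that the sensor responds and to provide a reference maximum.

If responses still fall with dose in healthy cells, look at resting fluorescence relative to that maximum. A high baseline suggests dark activity from excess actuator, which shrinks ΔF/F. A normal baseline with a weak maximum suggests poorer sensor expression. In either case, extend the titration down to 25 and 50 ng and choose the lowest dose that responds reliably.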